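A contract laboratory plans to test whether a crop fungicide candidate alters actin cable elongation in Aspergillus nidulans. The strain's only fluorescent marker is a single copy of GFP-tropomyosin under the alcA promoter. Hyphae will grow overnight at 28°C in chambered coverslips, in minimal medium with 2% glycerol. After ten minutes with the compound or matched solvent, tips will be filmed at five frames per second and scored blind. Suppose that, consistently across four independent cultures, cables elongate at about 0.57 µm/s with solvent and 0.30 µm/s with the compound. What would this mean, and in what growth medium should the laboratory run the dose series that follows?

Glycerol serves as the carbon source, but it also sets the amount of reporter. The alcA promoter is repressed by glucose, strongly induced by ethanol or threonine, and derepressed to a modest level on glycerol. Modest expression suits this measurement. Glucose would remove most of the only signal available, while strong induction would raise the background and load the cables with extra tropomyosin.

That loading matters because tropomyosin stabilizes actin filaments as well as marking them. The absolute rate may therefore differ somewhat from that in an untagged strain. However, a single uninduced copy limits the disturbance, and both groups carry the same reporter, so it offers no ready explanation for a near halving.

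The solvent could affect membranes or, if it were ethanol, induce alcA. It is matched, however, and ten minutes allows little new GFP to be made and mature. The same short interval makes it unlikely that the compound acts by depleting the reporter. Illumination at five frames per second can bleach or stress a tip, but both groups are filmed alike, and nothing stated suggests a photosensitizer. Cable ends advance about 0.11 and 0.06 µm per frame, so both rates are measurable over a few seconds. Blind scoring and four independent cultures address selection bias and culture variation.

The reduction is 0.27 divided by 0.57, or about 47%. It could arise through actin, formins or the cell's energy supply, but the question of whether elongation changes does not depend on which.

The result would show, with good confidence, that the compound slows actin cable elongation by about half under these conditions, without identifying its molecular target. The dose series should be run in the same minimal medium with 2% glycerol.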